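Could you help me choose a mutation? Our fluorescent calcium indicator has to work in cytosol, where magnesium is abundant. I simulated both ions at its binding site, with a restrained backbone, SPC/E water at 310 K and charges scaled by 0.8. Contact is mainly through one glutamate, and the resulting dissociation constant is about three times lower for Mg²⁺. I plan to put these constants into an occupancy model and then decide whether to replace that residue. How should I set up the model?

Recalculate the constants before ordering a mutant. A threefold ratio corresponds to about 3 kJ/mol, which is the size of the false Mg²⁺ preference that a shared factor of 0.8 can create. That factor treats Mg²⁺ reasonably but can underbind Ca²⁺, so you might replace a perfectly good glutamate.

First, build a neutral acetate system for each ion. Try 0.80 for magnesium and 0.85 for calcium, applying the factor to acetate as well. Run well-tempered metadynamics on the ion–carboxyl carbon distance and the ion's water coordination, tuning the switching radius for six waters around free Mg²⁺ and seven around free Ca²⁺.

Second, reweight to obtain the bound and unbound populations and calculate ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex). Here Vu is the accessible unbound volume, and log₁₀γ ≈ −0.52z²√I for charge z at low ionic strength I. Count distances under 0.4 nm as bound, then see whether including solvent-shared pairs matters.

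Third, tune each ion's factor until it matches measured acetate binding, approximately −7 to −3.5 kJ/mol for magnesium and −7 to −2.5 for calcium. This step matters most. Confirm that their distances to oxygen remain around 0.21 and 0.23 nm.

Fourth, rerun the indicator with those factors in two backbone conformations, because a slightly wider site can shift Mg²⁺ binding by a few kJ/mol. Compare its selectivity with acetate's.

Finally, use Kd = exp(ΔG°/RT) in mol/L. With free concentrations, set a = [Ca²⁺]/Kd(Ca) and b = [Mg²⁺]/Kd(Mg). Calcium occupancy is then a/(1 + a + b).

The calcium factor has not been validated against protein affinities, so see whether shifting either energy by 2 kJ/mol changes your decision. A calcium titration of your current indicator, with and without magnesium, would check the prediction directly.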